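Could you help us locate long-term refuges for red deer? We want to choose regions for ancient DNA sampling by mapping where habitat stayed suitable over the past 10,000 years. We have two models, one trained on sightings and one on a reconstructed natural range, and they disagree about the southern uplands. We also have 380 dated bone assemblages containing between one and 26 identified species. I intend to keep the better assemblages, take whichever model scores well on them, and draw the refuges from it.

Base the refuges on a model whose advantage survives different definitions of a better assemblage. Rich sites, including those without deer, can lie mostly in predicted-suitable country. Discarding poor sites then removes correctly predicted absences along with missed presences. Specificity, the true skill statistic (TSS) and AUC can fall while sensitivity and precision rise, although neither map has changed. Expect this provisionally, since the evidence is narrow, and check it as follows.

1. Find out whether your bones helped reconstruct the natural range, and exclude any that did from testing.
2. Set both thresholds from modern data. Place each assemblage in all time slices overlapped by its dates.
3. For each model, compare the fractions of rich and poor sites predicted suitable. Among sites without deer, a larger fraction at rich sites means filtering will reduce specificity. Among sites with deer, it means sensitivity will increase.
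4. Score everything, then raise the minimum species count by ones to about five or ten. Stop if presences or absences run short, and record counts and prevalence throughout.
5. From true positives a, false positives b, false negatives c and true negatives d, obtain sensitivity a/(a+c), specificity d/(b+d), precision a/(a+b), Sørensen 2a/(2a+b+c) and F2 5a/(5a+b+4c). TSS equals sensitivity plus specificity minus one.
6. Rank the models within each cutoff, favouring sensitivity, F2 and Sørensen because missing bones are uncertain absences. Gains between cutoffs may simply reflect the changing sites and prevalence.
7. Examine modern fit, fossil TSS and AUC, and the scores from predicting deer everywhere. An overly generous model could win on sensitivity and invent refuges.

If one model leads throughout and passes those checks, map the cells it keeps suitable in every slice. If the ranking flips, prioritise refuges shared by both models and mark the southern uplands as unresolved.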